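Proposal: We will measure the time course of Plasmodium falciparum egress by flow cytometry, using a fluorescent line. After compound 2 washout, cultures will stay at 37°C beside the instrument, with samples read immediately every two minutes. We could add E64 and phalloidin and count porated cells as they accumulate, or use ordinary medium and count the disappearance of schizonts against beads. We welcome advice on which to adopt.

Review: Cooling during sampling would be the obvious objection, but warm cultures and immediate reading answer it. My concern is that one readout depends on bathing live cells in an active compound. What we introduce to obtain a signal can suppress the activity behind it. Neuroscientists meet this when pipettes undercount synaptic connections, possibly because their own filling solution dampens transmission.

With E64 as that solution, the accumulation curve could lag, making egress seem slow and poorly synchronised. Under the microscope, this inhibitor can about double the time to vacuole rupture and poration. The effect is unexplained and is not found everywhere, so in a cytometer I can only suspect it.

Adopt the second method, and choose sampling times from a 30-minute pilot without E64. Check by running an E64 tube separately from the same washout. Poration normally precedes bursting by seconds, so the two curves should have nearly the same midpoint if the drug leaves timing alone.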